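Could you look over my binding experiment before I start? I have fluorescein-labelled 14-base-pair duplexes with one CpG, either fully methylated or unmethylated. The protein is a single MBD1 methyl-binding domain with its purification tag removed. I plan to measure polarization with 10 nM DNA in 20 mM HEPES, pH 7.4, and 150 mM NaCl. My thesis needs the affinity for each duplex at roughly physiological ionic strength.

Your buffer suits the question, so go ahead. Physiological salt becomes a problem with GST fusions carrying three tandem MBD1 domains. Their added nonspecific electrostatic binding is thought to mask methylation preference, and they need 300–400 mM NaCl to discriminate. You have one domain, which already shows some preference at 150 mM. Raising the salt would weaken binding and give affinities for conditions you did not ask about.

1. Prepare twofold protein dilutions from several micromolar downward, and add each duplex to its own replicate series.
2. Include buffer blanks and wells containing only probe.
3. Read after 15 minutes, then again later to confirm that the signal has settled.
4. Fit each dissociation constant, accounting for probe depletion if the value is near 10 nM.
5. Report both constants, their ratio and the buffer. If the unmethylated curve stays far from saturation, give a lower bound.

Experience with these proteins differs between labs, so let your own paired curves establish how large the preference is.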